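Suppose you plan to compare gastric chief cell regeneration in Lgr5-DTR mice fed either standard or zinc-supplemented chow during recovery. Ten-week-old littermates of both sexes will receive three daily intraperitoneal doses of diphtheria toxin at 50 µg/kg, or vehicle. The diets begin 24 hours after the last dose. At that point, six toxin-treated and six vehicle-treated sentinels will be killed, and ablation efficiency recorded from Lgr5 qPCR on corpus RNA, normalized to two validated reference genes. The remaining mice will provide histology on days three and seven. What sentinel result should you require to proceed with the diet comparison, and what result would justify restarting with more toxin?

Your sentinels need to show that enough chief cells have been lost for regeneration to be measurable. They are killed before the diets begin, so zinc cannot affect that assessment, and six per group with validated reference genes should reveal a large change in transcript. The difficulty is what that change means.

Lgr5 mRNA measures ablation only if expression per cell stays roughly constant and the expressing cells represent the population you care about. In the corpus, Lgr5 marks only a subset of chief cells, so it could fall steeply while much of the chief cell compartment remains. It is also a Wnt target whose expression can change with injury. Your sample comes three days after the first dose, when repair may already be inducing it in surviving or previously negative cells. Repeated dosing should kill some of those cells, since they will also express the receptor, but the final 24 hours leave room for a rebound. Evidence for such a rebound is mixed across labs. Substantial ablation could therefore give an unimpressive fall in Lgr5, and normalization cannot correct that.

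Underdosing is possible, for example with a degraded toxin stock, but three doses of 50 µg/kg are already a substantial regimen. Escalating would risk more injury to other Lgr5-expressing tissues and reduced food intake, which would directly compromise a dietary comparison.

Relying on qPCR thus carries a real risk of restarting a successful experiment, and no Lgr5 value alone should decide it. Fix a matched strip of corpus from each existing sentinel and count chief cells per gland, using intrinsic factor staining together with nuclei and gland-base morphology so that marker loss is not mistaken for death. Proceed if the toxin group shows clear, consistent depletion against vehicle, even if Lgr5 is unchanged or raised. Restarting with more toxin is justified only if the gland bases remain essentially intact and Lgr5 persists despite an active toxin stock.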